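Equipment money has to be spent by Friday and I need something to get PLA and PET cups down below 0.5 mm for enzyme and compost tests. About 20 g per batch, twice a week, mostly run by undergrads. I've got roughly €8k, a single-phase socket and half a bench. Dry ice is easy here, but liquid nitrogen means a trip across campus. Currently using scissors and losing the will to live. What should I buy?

Buy a small rotor mill with a 0.5 mm ring sieve, such as a Fritsch Pulverisette 14 classic line or Retsch ZM series, and run it with dry ice. It fits your bench and handles 20 g in minutes. New prices with accessories may exceed €8k, so request ex-demo or refurbished quotes today, confirming voltage and dry ice compatibility.

I'd spend in this order:

1. Get the mill, rotor, collecting pan, and 1 mm and 0.5 mm sieves, plus a spare 0.5 mm.
2. Add a sturdy cross-cut paper shredder to replace most of the scissor work on slit, flattened cups.
3. Buy a 500 µm test sieve, insulated gloves, eye protection and dust masks.

Chill pieces of 5 to 10 mm in crushed dry ice for ten minutes, then feed both slowly, through 1 mm first and then 0.5 mm. Smearing means it's too warm, which can alter crystallinity and skew your tests. Grinding can also make amorphous PET more rigid and less digestible at unchanged crystallinity, so have an early batch compared with unground cup by DSC, and chill harder if the heat capacity step at the glass transition has shrunk. Ventilate well, and never seal the powder up until the dry ice has gone.

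If no quote fits, an IKA MF 10 with a cutting head is cheaper and interlocked, though PET will need repeated passes and sieving. Skip the cryogenic ball mill, which means small batches and regular nitrogen trips.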